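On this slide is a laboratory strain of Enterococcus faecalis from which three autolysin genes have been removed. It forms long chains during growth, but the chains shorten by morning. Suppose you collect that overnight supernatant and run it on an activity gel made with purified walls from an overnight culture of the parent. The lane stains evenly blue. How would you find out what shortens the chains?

Keep your sample and change what you embed in the gel. Use the same background with ponA, pbpF and pbpZ deleted. Without those class A penicillin-binding proteins, the wall has fewer cross-links, so limited cutting is more likely to release material. Parental walls can stay blue despite being cut, and another isolate's walls may hardly be attacked.

Harvest the substrate at an OD600 around 0.3, even though your enzyme comes from an overnight culture, because young walls tend to digest faster. Wash and autoclave the cells, then strip half with trichloroacetic acid and wash again. Pour each half into its own gel at 0.2%. Please never use the stripped half alone. Stripping can help AtlA, yet it can silence a muramidase that needs wall polysaccharides.

Load 20 microlitres of supernatant, renature for 72 hours at 37°C, and stain. Include matching gels of autoclaved parental cells, since the role of cross-linking is plausible but unproven.

If a band appears, get candidates by mass spectrometry, then delete and complement each. The most abundant protein there need not be your enzyme.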